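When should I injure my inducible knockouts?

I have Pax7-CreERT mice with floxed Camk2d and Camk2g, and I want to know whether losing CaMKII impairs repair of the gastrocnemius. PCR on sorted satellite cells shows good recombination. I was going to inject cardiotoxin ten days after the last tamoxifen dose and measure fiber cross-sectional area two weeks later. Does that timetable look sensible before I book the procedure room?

Best answer: Book it twice, because you should measure the repair of a second injury. Your PCR shows that the DNA has recombined, but CaMKII protein can remain in quiescent satellite cells for at least three months. Existing fibers also retain intact genes. Your mice could therefore repair normally using leftover kinase, even if you waited much longer. A preliminary injury should dilute the protein as the cells divide and rebuild the fibers with knockout nuclei.

Give every genotype, including Cre-only controls, six daily tamoxifen doses and then weekly doses until week 8. Pilot this if the mice start older than four weeks. Inject cardiotoxin at week 8 and allow eight weeks of healing. Then blot myoblasts from the injured muscles of a separate cohort against controls. Once CaMKII is gone, reinjure the same muscle in the remaining mice and measure fiber area 14 days later.

Record fiber size and Pax7-positive cell counts before reinjury, since deficits can carry over. The evidence for persistence is preliminary, but you can check it by blotting freshly sorted cells after tamoxifen.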